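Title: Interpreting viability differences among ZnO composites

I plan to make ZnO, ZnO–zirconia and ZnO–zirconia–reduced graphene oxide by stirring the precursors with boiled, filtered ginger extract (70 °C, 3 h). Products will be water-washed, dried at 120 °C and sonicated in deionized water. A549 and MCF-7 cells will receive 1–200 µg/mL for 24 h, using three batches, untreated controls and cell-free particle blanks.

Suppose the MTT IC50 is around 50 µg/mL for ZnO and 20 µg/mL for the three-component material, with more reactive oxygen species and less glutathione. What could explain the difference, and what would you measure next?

Equal masses of these powders are not equal exposures. The composite contains less zinc per microgram, so a 2.5-fold lower IC50 requires more effective zinc delivery or an additional source of injury. Zirconia and reduced graphene oxide can alter ZnO size, agglomeration, settling and uptake, readily changing the cellular dose severalfold. The carbon sheets may also damage membranes or retain ginger compounds that washing and drying at 120 °C leave behind.

Assay interference need not cancel either. Cell-free blanks correct for particle absorbance and direct MTT reduction, but miss adsorption of cell-made formazan onto the carbon. To explain the whole shift, adsorption would have to turn perhaps 80% viability into an apparent 50%, removing roughly 40% of the signal. That is unlikely with probably only a few µg/mL of carbon and solvent extraction of the formazan. It would not explain glutathione loss either, provided that is normalised to cell protein.

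Endotoxin from the extract could also bind unequally to the powders. However, it would have to kill or arrest a substantial fraction of the cells, and A549 and MCF-7 tolerate far more than washed particles are likely to carry. It would matter more for cytokine measurements than for this IC50 difference.

The likeliest reading is that the composite really is more cytotoxic per unit mass, through greater particle delivery and intracellular zinc release, with accompanying oxidative stress. The next measurements should be size and settling in complete medium, and zinc in the powders, medium and cells by ICP-MS. Rescue by zinc chelation and a matched soluble zinc series would test that explanation, while rescue by Trolox would support oxidation as a cause of death. ZnO–zirconia, the individual ginger-processed components and a physical mixture would show which addition matters, and cell counts would confirm the size of the shift.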